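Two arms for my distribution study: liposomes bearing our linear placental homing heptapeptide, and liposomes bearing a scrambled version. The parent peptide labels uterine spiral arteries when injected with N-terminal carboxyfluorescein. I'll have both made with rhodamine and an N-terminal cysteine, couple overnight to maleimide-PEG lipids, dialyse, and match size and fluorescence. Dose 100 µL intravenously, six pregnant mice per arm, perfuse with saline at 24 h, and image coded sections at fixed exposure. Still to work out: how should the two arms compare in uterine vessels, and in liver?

I first wonder whether adding cysteine and tethering the peptide could spoil binding. It would have to mask an essential contact or force an unfavourable shape. But the parent already homes with bulky carboxyfluorescein on its N-terminus, so that end tolerates substitution and needs no free amine. The cysteine goes at the same end, its thiol is consumed by coupling, and PEG provides a flexible spacer. A roughly 100 nm liposome has about 100,000 lipids, so even 1% coupling gives around a thousand peptides, with avidity to offset a modest affinity loss. Failure from the handle seems unlikely.

Next I'd compare delivery with clearance. Assuming roughly 10 mM lipid, 100 µL supplies 1 µmol, or about six trillion particles, into around 2 mL of blood. PEGylated liposomes circulate for hours, while blood recirculates several times a minute, so the uterine vessels get many chances to capture them. The liver may take tens of percent of the dose, but too slowly to starve such a small target. Saturating the vascular sites would cap the targeted signal without raising the scrambled one.

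Finally, the rhodamine follows the peptide, so free or cleaved label could mislead me. Overnight coupling is ample for a reaction that takes minutes to hours, and dialysis should remove a conjugate of roughly 1.5 kDa through a suitable membrane. Small fragments released in blood should be cleared renally well before 24 h, and perfusion removes most unbound material. Some signal may fade, but this shouldn't erase the contrast.

I expect clearly stronger fluorescence in uterine spiral artery walls with the homing peptide, and weak or patchy background with the scramble, though I can't predict the fold difference. Liver should be substantially and similarly labelled in both arms, because size, composition and charge are matched and the uterine vessels divert too little dose to reduce hepatic uptake noticeably.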